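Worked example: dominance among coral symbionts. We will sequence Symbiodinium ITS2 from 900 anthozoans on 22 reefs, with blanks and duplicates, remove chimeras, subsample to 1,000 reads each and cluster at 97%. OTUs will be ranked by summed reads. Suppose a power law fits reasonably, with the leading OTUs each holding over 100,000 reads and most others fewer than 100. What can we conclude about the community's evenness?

ITS2 is a multicopy marker, so reads are not cell counts. Copy number can differ severalfold between clades, and in extreme cases perhaps a hundredfold within a type. Could that create the appearance of dominance?

The gap between the leading OTUs and most others exceeds a thousandfold. A fivefold correction would leave it above two hundredfold, and even a hundredfold bias, running consistently in favour of the leaders, would leave more than tenfold. Variation within a type will also tend to average out across many hosts. Furthermore, each animal contributes only 1,000 reads, so an OTU with over 100,000 must occur in more than 100 animals. A few unusually copy-rich samples cannot put it there. Copy number could swap neighbouring ranks or shift the fitted exponent, but it cannot plausibly flatten this curve.

We conclude that the pooled community is highly uneven. A few Symbiodinium OTUs dominate, each accounting for more than 11% of the 900,000 reads, while most form a long tail at about 0.01% or less apiece.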